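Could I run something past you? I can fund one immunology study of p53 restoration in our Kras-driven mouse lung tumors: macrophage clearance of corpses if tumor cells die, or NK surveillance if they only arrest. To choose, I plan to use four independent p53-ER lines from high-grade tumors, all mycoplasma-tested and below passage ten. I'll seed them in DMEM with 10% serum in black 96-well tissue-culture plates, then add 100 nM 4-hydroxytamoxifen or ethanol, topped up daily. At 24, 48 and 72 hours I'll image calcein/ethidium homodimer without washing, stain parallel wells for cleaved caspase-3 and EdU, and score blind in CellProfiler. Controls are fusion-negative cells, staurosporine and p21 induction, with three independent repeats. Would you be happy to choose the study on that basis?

Your choice depends on what tumor cells do after p53 returns in the lung, so I want to separate the quality of the assay from how far its answer travels. The assay looks good. Imaging without washing retains loose corpses, ethidium detects membrane failure whatever the death pathway, and cleaved caspase-3 and EdU help distinguish apoptosis from arrest. Fusion-negative cells address drug effects unrelated to p53, p21 confirms activation, and staurosporine shows that death is detectable. Daily dosing makes fading activation unlikely.

My larger concern is that the choice between death and arrest depends heavily on the cell's surroundings. Attachment to stiff plastic, abundant glucose and 10% serum provide survival signals that can let cells arrest under p53 activity that might kill them in a tumor, though results on whether culture conditions shift this outcome differ between labs. In the lung, they face different matrix contacts, uneven oxygen and nutrients, and inflammatory signals. Establishing a line also selects for cells that tolerate culture, even at low passage. All four lines share those conditions, so their agreement would not remove the bias.

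The tumors may also respond unevenly. High-grade regions tend to have stronger oncogenic signaling and more Arf to stabilize restored p53, while lower-grade regions may barely respond. Your lines represent only the former. A clean arrest result could therefore be entirely correct for the dish and still direct your only funded study away from substantial death in the animal.

I would not choose on the cultures alone. My one change would be to base the decision on a small pilot in tumor-bearing mice, comparing tamoxifen with vehicle at roughly one, three and seven days. I would score cleaved caspase-3, TUNEL, EdU and p21 in tumor cells by grade, with the early sample catching corpses before macrophages remove them. A wave of death would favor the clearance study, while sustained arrest without it would favor NK surveillance. I am fairly confident the mismatch is a serious risk, though I cannot predict which fate will dominate.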